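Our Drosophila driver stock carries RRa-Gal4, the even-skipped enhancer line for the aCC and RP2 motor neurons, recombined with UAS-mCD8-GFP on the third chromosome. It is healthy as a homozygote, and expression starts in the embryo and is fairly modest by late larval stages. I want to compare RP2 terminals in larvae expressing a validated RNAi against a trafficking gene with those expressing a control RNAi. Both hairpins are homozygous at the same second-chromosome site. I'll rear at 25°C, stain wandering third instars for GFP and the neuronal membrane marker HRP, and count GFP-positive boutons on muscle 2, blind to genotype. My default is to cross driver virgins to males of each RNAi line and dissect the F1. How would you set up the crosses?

The proposed cross is well matched between groups. Every F1 larva receives one hairpin at the same site and one driver chromosome from the same maternal stock, so insertion position and Gal4 titration should be comparable. Blind scoring deals with observer bias.

Dosage is less reassuring. The stock has two copies each of Gal4 and UAS-mCD8-GFP, whereas the F1 has one of each, plus a hairpin drawing on the same Gal4. If expression is already modest in the stock, it is unlikely to be saturated, so GFP could fall to between a half and a quarter of that level. This happens while the terminal is expanding greatly and spreading the label over more membrane. Knockdown may weaken too, since validation of a hairpin does not establish its potency with one copy of a fading driver.

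Would equal dimming in both groups be harmless? Not when a bouton must be visibly GFP-positive to count. RP2 makes small type Is boutons, which could readily drop below detection, and mCD8-GFP itself depends on membrane trafficking to reach them. With a marginal signal, a slight delivery defect could look like bouton loss. Antibody staining helps, but amplifies background as well. HRP reveals the boutons independently, yet also labels the other terminals on muscle 2, so enough GFP is still needed to identify the RP2 branch.

The loss of dosage is avoidable. The hairpins are on the second chromosome, the driver is on the third, and the driver homozygote is healthy. Combining them takes a few generations with balancers and no recombination, a reasonable cost for protecting both the readout and the knockdown.

I would therefore build a stock for each hairpin that is also homozygous for the RRa-Gal4, UAS-mCD8-GFP chromosome, and cross its males to driver virgins. All dissected larvae will then carry two copies of driver and reporter and one hairpin. As the one precaution, use GFP to identify the RP2 branch and count its boutons in the HRP channel.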